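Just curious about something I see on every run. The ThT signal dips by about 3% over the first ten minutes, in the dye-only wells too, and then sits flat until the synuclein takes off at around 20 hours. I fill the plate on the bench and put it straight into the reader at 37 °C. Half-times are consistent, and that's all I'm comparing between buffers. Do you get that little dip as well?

That little dip is common, and it's almost certainly the plate warming to 37 °C. ThT fluoresces less as the temperature rises, and ten minutes is about right for a plate to equilibrate. Seeing it in the dye-only wells shows that it doesn't depend on the synuclein.

It won't affect half-times when growth starts at 20 hours, so there's no need to change your setup. Just take the baseline from the flat stretch afterwards, leaving the first 15 to 20 minutes out of any fit.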